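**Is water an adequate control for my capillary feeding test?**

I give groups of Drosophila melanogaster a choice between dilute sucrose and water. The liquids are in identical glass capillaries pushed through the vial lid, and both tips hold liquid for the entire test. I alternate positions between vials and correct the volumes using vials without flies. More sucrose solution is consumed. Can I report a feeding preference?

**Best answer:** Yes, provided the difference holds across vials. Water makes a misleadingly weak control when the food is a persistent blob and the water is a vanishing drop, since flies may settle on the blob just because it is a moist object. Your flies meet two identical glass tips that both stay wet, so the sucrose has no such advantage and a gel blank would add nothing. For each vial, calculate (sucrose intake − water intake) / total intake from the corrected volumes. Report the mean with a confidence interval and compare it with zero.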